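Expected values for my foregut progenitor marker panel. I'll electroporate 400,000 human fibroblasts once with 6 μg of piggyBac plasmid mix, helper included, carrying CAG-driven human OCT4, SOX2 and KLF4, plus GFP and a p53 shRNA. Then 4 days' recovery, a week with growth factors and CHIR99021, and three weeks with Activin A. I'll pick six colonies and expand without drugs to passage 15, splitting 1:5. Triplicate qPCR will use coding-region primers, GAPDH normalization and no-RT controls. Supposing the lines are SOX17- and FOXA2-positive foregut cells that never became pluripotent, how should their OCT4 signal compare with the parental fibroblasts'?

OCT4 will probably be far above the fibroblast level, plausibly by orders of magnitude, even without pluripotency.

Endogenous OCT4 should be nearly off in both. Would the plasmids have been diluted away by passage 15? Free copies would, but the helper supplies transposase, which integrates the piggyBac cassettes. Picking converted colonies favours integrants even without drugs, and CAG often stays active. Coding-region primers will detect that transgene mRNA, with clean no-RT controls. Copy number and silencing will vary among the six lines.

Check GFP, and use separate transgene-specific and endogenous UTR primers, avoiding OCT4 pseudogenes. Include NANOG and a pluripotent control. Only endogenous OCT4 should be expected near the fibroblast baseline.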